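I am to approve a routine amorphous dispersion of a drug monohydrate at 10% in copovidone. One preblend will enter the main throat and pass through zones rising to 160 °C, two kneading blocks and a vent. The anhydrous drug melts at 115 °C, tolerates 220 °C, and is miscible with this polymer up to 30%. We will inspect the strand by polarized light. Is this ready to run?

Thermal degradation is the obvious fear, but we have 60 degrees in hand.

I do notice that the hydrate may dry before the polymer flows. Any disorder left by departing water could heal in that interval. This is probably why preblending wastes carbamazepine dihydrate, which should instead be kneaded straight into a premelted, cooled carrier.

For that loss to matter, though, the process must rely on disorder to take up a drug well below its melting point. Our barrel runs 45 degrees above it. Whatever anhydrate crystallizes in the early zones will melt later, and the liquid drug will mix with the polymer at a loading well within its miscibility.

I will approve the plan as written: one preblend, one feeder, the rising profile to 160 °C, and the usual microscopy.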